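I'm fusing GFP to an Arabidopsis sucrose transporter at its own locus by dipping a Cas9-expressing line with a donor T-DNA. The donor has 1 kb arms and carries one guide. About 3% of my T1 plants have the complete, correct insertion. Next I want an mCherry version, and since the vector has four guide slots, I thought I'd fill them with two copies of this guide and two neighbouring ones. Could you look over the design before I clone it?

Filling the slots assumes that more guides mean more knock-ins, but where one already works well, extras, identical or different, may add no cutting and can lower precise yield severalfold. Junction PCR can stay just as positive, hiding the loss. Keep your single cassette and screen about 100 plants, counting only correct full-length alleles amplified with primers outside both arms. Save extra cassettes for poorly targeted loci. The evidence is limited and labs disagree, so if you try four, run the single version alongside and compare precise counts.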